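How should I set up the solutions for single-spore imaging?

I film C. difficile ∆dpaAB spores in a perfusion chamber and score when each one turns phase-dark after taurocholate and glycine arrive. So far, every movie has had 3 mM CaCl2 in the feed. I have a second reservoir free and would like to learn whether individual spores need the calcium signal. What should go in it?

Fill it with your usual feed, omitting CaCl2 and using no chelator or resin. Germination appears to need low-micromolar calcium, probably as a cofactor, so stripping the feed could make an optional signal look essential. Darkening without added calcium shows that the signal is dispensable.

Test depletion in separate chambers. Titrate EGTA from 0 to 50 µM, and at the lowest blocking dose compare no addition, EGTA, equimolar CaCl2, and both. Rescue, even partial, supports a trace requirement provided that calcium alone does not stimulate. The cofactor's target remains unidentified.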